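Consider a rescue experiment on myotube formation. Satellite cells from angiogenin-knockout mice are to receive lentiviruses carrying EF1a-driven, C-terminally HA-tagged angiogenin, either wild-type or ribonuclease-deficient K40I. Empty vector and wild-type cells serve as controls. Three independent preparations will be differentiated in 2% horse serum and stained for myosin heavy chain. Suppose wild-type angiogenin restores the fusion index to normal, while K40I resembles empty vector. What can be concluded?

If this experiment gave a wrong answer despite well-behaved controls, the likeliest hidden step would be production of the mutant protein. Empty vector and wild-type cells define the low and high fusion values, but neither shows that K40I was present, and an absent protein would look just like an inactive one.

However, the wild-type rescue shows that these primary cells can be transduced, that EF1a drives enough expression, and that the HA tag is tolerated. The mutant uses the same vector and differs at one residue. A failure would therefore have to be specific to its virus stock or its stability, and severe enough to leave no partial rescue in any of three preparations. Ordinary differences between titred stocks would more likely weaken rescue than abolish it. A failed stock is possible, but nothing here suggests one, and anti-HA staining would readily reveal it.

A related possibility is that the substitution disrupts folding or trafficking. Lys40 is a catalytic residue in the solvent-accessible active site, separate from the cell-binding region and nuclear localisation sequence. Replacing it is expected to cripple RNA cleavage while largely preserving the fold, so this explanation is also unlikely.

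The straightforward reading stands: the fusion defect results from loss of angiogenin, and rescue requires its ribonuclease activity. An anti-HA blot showing comparable levels of the two proteins is the routine confirmation. The result does not identify the relevant RNA substrate or distinguish an effect on fusion itself from one on earlier differentiation.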